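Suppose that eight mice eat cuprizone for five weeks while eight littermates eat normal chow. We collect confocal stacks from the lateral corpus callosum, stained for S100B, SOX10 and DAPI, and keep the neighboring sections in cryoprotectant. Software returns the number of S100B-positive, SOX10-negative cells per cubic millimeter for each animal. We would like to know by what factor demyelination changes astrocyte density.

Start from how a cell enters the count. It must be present, and it must carry detectable marker. If true density is N and the labeled fraction, or coverage, is c, even perfect software returns n = cN. Writing 1 for cuprizone and 0 for control gives

n1/n0 = (c1/c0) × (N1/N0).

The measured ratio therefore equals the true ratio only when coverage is equal in both groups. Where c is close to one, as for S100B at the demyelinating midline, little is lost. Laterally, S100B can miss roughly a third of astrocytes, leaving ample room for c to move. Purely as arithmetic, a rise from 0.6 to 0.75 would produce a 25% increase without a single new cell. SOX10 exclusion only removes false positives, so it cannot raise c.

It follows that we must estimate c before choosing a marker, and that requires a second label. Stain the stored sections from both groups for GFAP, S100B, SOX10 and DAPI, holding mediolateral position constant. SOX10-negative astrocytes fall into four classes: GFAP only (G), S100B only (S), both (B) and neither (U). True S100B coverage is (S+B)/(G+S+B+U). Since U cannot be observed, we calculate upper bounds:

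S100B coverage ≤ (S+B)/(G+S+B).

GFAP coverage ≤ (G+B)/(G+S+B).

Choose the marker whose value is high and alike across groups. In demyelinated lateral tissue, expect GFAP to do better, with locally validated ALDH1L1 as another candidate. Borrowed values of c cannot repair the count, because the available evidence is too sparse.

Finally, we assumed perfect scoring. GFAP lies outside the nucleus, so segment nuclei in three dimensions, score a shell around each, and require continuity with a soma or emerging processes. Compare with blinded hand counts in both groups, and use hand counts if automation fails. Report marker-positive density. Reactivity can move cells from U into G, so a claim about total number needs an independent marker.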